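A monkey choosing between juices has neurons tracking each offer's value and the value chosen. I read that sorting such responses into clusters, then taking the best-scoring description, tends to find too few variables. One probable reason is that correlated variables produce clusters that run together.

I also read that purified lentiviral delivery particles look several times too large by light scattering. They gather into clumps, probably through their surface sugars, and each clump is sized as a single particle. The mechanisms differ, but both methods mistake several things for one.

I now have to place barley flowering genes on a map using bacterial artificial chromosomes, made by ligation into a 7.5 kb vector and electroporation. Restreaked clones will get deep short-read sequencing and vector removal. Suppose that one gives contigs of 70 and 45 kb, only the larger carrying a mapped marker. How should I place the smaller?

Borrowing the marker's position would treat one clone as one fragment, and unresolved joining would make that count too low. My clone is the merged cluster or clump, and its fragments are the members. I might put 45 kb on the wrong chromosome.

In fosmids, two contigs can be two inserts alternating with two complete vectors, concealed by short-read collapse and trimming. Here that is only a suspicion, and barley repeats could easily break an assembly. But an ordinary total length excludes nothing, and these clones don't even face a phage packaging limit.

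Serum can disperse the particles, whereas ligated DNA has to be read through. I'll count vector junctions in untrimmed reads, where four instead of two should flag a double construct. Then I'll assemble the circle from long reads that cross each backbone into unique flanks. The smaller contig inherits the marker's position only if they join without vector between them.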